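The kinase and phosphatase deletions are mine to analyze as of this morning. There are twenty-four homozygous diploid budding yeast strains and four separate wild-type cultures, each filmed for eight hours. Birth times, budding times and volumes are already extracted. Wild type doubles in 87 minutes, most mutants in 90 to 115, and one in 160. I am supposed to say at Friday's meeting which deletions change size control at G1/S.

My instinct is to compare volumes at budding, but that presumes a slow cell waits until it has caught up. Daughters of a given birth size actually take about the same time regardless, at least for doubling times of 86–124 minutes. Since ln(V_exit/V_birth) is growth rate times duration, a sluggish strain would look as though it lacked an inhibitor. One growing 20% slower and waiting 25% longer would look perfectly normal.

So my score has to be in minutes. I'll drop births from the final 100 minutes and require 100 daughters per strain. Ten equal-width bins will cover the overlap of the middle 80% of mutant and control birth sizes, and I'll average the binwise differences in median duration, mutant minus control. Rank-sum P values from the bins go into Fisher's method, initially at 0.001, and scoring the controls against each other sets my smallest believable effect.

The 160-minute strain is outside the supported range, so I'll mark it unresolved. I'll also request wild-type movies on poorer carbon sources to test whether timing holds across our growth rates.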